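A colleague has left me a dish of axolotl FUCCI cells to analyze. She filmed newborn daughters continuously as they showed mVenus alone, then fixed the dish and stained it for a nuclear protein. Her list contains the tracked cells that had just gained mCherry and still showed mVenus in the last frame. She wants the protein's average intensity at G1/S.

Could any of these be G2/M? In an untracked snapshot they could, because axolotl FUCCI becomes double-positive again before division, and I would need EdU spanning G2 to tell. But every listed cell was followed from birth into its first overlap, which places it at G1/S.

I will subtract background and average the nuclear intensities as requested, with no extra labeling. Labs report mixed reporter behavior, so I will glance at the color order in her movies while matching the nuclei.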